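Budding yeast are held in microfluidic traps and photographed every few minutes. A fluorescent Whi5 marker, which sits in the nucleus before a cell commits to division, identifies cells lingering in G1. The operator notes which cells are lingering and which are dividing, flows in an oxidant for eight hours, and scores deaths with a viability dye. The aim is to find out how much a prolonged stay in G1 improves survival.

Suppose the oxidant arrests a fraction f of dividing cells. Let Q, C and P be survival among previously arrested, newly arrested and continually dividing cells. The group labeled dividing then survives at fC + (1 − f)P. If C equals Q, the measured advantage is:

Q − [fQ + (1 − f)P] = (1 − f)(Q − P).

Widespread arrest therefore hides even strong protection. Keep reading Whi5 during exposure to measure f, and estimate Q, C and P separately, counting deaths after a fixed classification time because arresting requires surviving. Then test an arrest-defective strain against wild type, with and without oxidant.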